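**Study guide: interpreting a negative**

A hasty reader, seeing red cells still hydrated after two hours with the channel activator Yoda1, would call the drug inactive. Yet the water loss that takes minutes in calcium-rich saline needs about six hours to show in culture medium, probably because calcium is scarcer there. Any schedule built around a fast response can make a slower one look absent.

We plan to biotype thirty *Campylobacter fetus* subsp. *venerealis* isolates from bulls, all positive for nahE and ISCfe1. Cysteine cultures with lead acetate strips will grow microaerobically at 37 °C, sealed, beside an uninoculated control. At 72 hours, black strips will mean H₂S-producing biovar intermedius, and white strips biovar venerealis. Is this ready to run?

Here too, one observation has to separate "cannot" from "not yet", which look alike until enough time passes.

| Role | Red cells | Bacteria |
|---|---|---|
| Fast case | Cells in saline | Brisk H₂S producers |
| Slow case | Cells in medium | Sluggish producers |
| False verdict | Inactive drug | Biovar venerealis |

The bacteria differ in pace within a single medium, so a good positive control won't expose the error.

The plan needs changing, because about a fifth of intermedius isolates are still negative at 72 hours. Mark white strips as pending and read them again at five days, which recovers most. Check the remainder by L-cysteine transporter PCR: 714 bp indicates intermedius, and 310 bp indicates venerealis.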